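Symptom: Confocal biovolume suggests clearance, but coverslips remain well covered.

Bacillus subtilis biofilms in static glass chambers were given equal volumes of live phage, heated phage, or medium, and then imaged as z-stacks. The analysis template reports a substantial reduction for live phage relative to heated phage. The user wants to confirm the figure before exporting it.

Possible cause: Heated stock can thicken biofilm. Using it as the reference then overstates clearance and can conceal growth promoted by live phage.

Remedy: Set the medium chambers as the reference. With identical image thresholds, obtain mean biovolumes for each experiment and calculate 100 × (treatment / medium − 1), once for live stock and once for heated stock. Export both values.

Verification: This behavior has limited support and varies between laboratories, so divide your heated biovolume by your medium biovolume. A ratio reliably above one confirms that the template's reference was inflated.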